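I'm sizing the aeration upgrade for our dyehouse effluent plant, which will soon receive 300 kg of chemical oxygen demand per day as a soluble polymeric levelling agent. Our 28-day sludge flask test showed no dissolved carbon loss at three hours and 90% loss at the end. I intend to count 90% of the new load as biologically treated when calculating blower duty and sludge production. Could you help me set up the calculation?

First establish how much of that load is oxidized. Polymer fragments can attach to sludge long after three hours, disappearing from filtrate without using oxygen. Your assumption could overstate air demand while hiding polymer residues in the waste sludge.

Run replicate sealed bottles with pressure sensors and sodium hydroxide traps, including blanks, reference controls and toxicity controls. Use washed sludge at 100–500 mg/L and 2.5–4 mg solids per mg test carbon. Provide oxygen for the full dose plus 1–1.3 mg per mg solids. Incubate for 28 days in darkness at a constant 22–25 °C, measuring initial and final dissolved carbon in those same bottles.

Calculate f = (test oxygen uptake − blank uptake)/chemical oxygen demand of the dose. Then 300f kg per day is a first estimate of added oxygen demand. If f is below 0.6 and trails carbon removal by far more than 0.2, allow for sorbed material in your solids budget and analyse the residues.

This test is unstandardized and does not reproduce your retention times, so confirm the design at pilot scale.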